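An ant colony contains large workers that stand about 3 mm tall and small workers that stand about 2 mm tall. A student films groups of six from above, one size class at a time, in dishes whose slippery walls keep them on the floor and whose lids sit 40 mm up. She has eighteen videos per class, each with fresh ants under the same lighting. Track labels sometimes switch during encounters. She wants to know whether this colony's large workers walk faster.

A recorded speed reflects both the animal and its enclosure. For each class, write the expected speed as its speed with ample headroom plus any change caused by a close ceiling. Subtracting one class from the other gives:

Observed difference = difference with ample headroom + difference in ceiling effects.

The last term matters when a lid sits just above the animals' backs, as in shallow fly chambers. Larger animals may then be affected more, even in identical dishes. Here the ants stay on the floor, and the tallest have about 37 mm to spare. The term drops out, and the ordinary comparison follows without any recordings at another height.

1. The camera supplies positions at known times. Convert pixels to millimetres using a scale on the floor, and divide each displacement by the frame interval to obtain speed. Apply the same rule for recognising walking to both classes.

2. Average the walking speeds over all ants and frames in a video. Switching two labels mostly reassigns terms within the same sum, so the mean changes little. A switch can also introduce a false jump, so correct a few videos by hand and check that their means agree.

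3. Ants sharing a dish influence each other. Each video therefore provides one observation, giving eighteen per class.

4. Calculate D = mean of the large-worker videos − mean of the small-worker videos. Variances of independent means add, so SE = √(s₁²/18 + s₂²/18), where s₁ and s₂ are the standard deviations across videos.

5. Report D ± t × SE, taking t for a 95% interval with Welch's degrees of freedom. Here it will be a little above two.

An interval wholly above zero supports the straightforward reading that this colony's large workers walk faster under these conditions.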